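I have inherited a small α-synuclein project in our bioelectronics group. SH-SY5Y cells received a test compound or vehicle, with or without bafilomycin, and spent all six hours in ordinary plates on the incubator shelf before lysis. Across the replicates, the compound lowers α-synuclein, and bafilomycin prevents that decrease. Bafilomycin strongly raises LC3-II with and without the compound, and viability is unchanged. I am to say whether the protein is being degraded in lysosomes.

Most people would start by comparing the compound's effect with and without bafilomycin, and I want to be sure that nothing here undermines that comparison.

I would hesitate if current had passed through these cultures. Electrical stimulation can wipe out much of the LC3-II buildup that signals a block, so the inhibitor then needs validating in stimulated dishes collected as the pulses end. These cells sat in ordinary plates and received only chemicals. That concern does not apply, and LC3-II already shows the expected drug response in both conditions.

I will therefore do the usual analysis. I will normalize α-synuclein to the loading control, calculate the compound's effect against its matched control with and without bafilomycin, and test whether those effects differ across independent experiments. No extra dishes are needed for that.

Since bafilomycin prevents the loss in healthy cells, I will report that the data support lysosomal degradation. That is consistent with autophagy, although this drug alone cannot tell me how the protein reaches the lysosome.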